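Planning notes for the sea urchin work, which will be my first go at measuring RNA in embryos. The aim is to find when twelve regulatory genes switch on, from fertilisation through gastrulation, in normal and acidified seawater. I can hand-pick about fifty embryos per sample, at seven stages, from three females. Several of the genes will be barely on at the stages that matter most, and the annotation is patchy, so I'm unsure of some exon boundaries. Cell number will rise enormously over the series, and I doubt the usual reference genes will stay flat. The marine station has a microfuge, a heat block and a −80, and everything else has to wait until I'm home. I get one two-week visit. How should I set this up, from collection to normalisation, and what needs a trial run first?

Freeze lysates at the station, extract at home, and normalise per embryo to an external RNA spike.

- Split each female's fertilised eggs between treatments, recording pH, temperature, salinity and alkalinity. Log both age and morphology, since acidification can delay development.
- Count fifty embryos, remove the seawater, lyse in 350 µL RLT Plus with mercaptoethanol and freeze. Collect all 42 samples in duplicate and ship on dry ice.
- Add equal luciferase RNA to each lysate before extraction with RNeasy Plus Micro, which has a DNA-binding column.
- Use no-RT controls, since exon boundaries are uncertain and rising genomic DNA can mimic onset. Define onset by a preset threshold above any maternal level.

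Beforehand, rehearse on shipped embryos, checking recovery, primer efficiency and the weakest genes. If those exceed Cq 32, pool more embryos. Gastrulae may overload the column, so test their RNA without RT, including a multicopy repeat for sensitivity. If your genes amplify too, add heat-labile DNase and retest. Book the dry ice early, and trial spawning and pH control on arrival.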